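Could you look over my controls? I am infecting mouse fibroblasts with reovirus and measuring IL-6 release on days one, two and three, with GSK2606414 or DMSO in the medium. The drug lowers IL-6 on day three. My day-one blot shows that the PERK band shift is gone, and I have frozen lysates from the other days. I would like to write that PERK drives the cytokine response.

Thaw the later lysates and blot phosphorylated and total IRE1α beside PERK for every day, comparing the phospho/total ratio between drug and DMSO. An early check can miss a second effect: in Zika-infected A549 cells, this drug spares IRE1α phosphorylation at 24 hours but partly lowers it at 48 and 72. That evidence is narrow, so establish the direction and timing in your fibroblasts. ATF4 and spliced XBP1 cannot substitute, since they can fade while the sensors remain phosphorylated. If IRE1α changes, titrate, but be prepared to find no selective dose and to need PERK knockdown.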